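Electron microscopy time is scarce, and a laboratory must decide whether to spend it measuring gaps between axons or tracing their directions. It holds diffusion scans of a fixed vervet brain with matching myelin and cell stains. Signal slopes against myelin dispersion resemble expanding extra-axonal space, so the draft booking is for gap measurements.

**What should be checked before booking?**

Check whether myelin density falls as dispersion rises. If so, those slopes carry both effects.

**Why could that misdirect the microscopy?**

Spreading axons and removing them reduce anisotropy alike. A slight spherical mean shift, inherited from density, can make extra-axonal space win decisively.

**Which analysis should guide the choice?**

Regress each shell's mean and anisotropy on both stains' centred densities and dispersions simultaneously, with an intercept. If myelin dispersion now lowers anisotropy while leaving every mean steady, favour tracing directions.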